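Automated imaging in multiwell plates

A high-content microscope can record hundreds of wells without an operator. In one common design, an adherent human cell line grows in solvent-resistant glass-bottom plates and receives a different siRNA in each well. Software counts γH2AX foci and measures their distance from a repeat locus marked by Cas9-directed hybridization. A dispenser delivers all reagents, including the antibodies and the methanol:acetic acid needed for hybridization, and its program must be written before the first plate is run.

The most consequential choice in the program is when the acid arrives. Grouping all fixation at the start is convenient, but acid removes histones before antibodies can label them. The software then records depleted wells as having little damage, and imaging more cells cannot correct this. Antibody staining completed on methanol-fixed cells persists through the same treatment, with no crosslinking required.

The plate should therefore receive prechilled 100% methanol (5 minutes, −20°C), PBS, 1% BSA, primary antibody (overnight, 4°C) and fluorescent secondary (one hour, room temperature). Fresh, cold 1:1 methanol:acetic acid comes next (20 minutes, −20°C), followed by three PBS washes and the Cas9 steps at 37°C.

Although focus numbers are largely preserved, signal-to-background can fall as much as threefold, and colocalization scores can slip. Tune the spot detector on wells that have undergone the whole program, and compare only wells processed alike.

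Reproducibility between laboratories is uneven. Before screening, run an etoposide dose series with methanol alone and with acid before or after staining, and confirm that fully processed acid-last wells match methanol alone.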